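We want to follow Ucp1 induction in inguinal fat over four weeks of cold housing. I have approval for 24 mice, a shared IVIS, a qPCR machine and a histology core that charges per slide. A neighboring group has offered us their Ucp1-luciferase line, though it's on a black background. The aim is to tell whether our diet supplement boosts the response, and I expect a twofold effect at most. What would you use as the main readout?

I would use Ucp1 qPCR on the dissected inguinal pad as the main readout, backed by a UCP1 western blot. A twofold effect at most is easily lost in live imaging, where luciferin delivery and positioning add considerable noise. Black fur absorbs light, shaving alters heat loss and can trigger patchy skin pigmentation, and a supplement that changes fat thickness would also change the signal.

Browning varies a lot between mice, so I would put 12 on each diet and take them all at one time point. With a coefficient of variation near 50%, that gives good power for twofold, but only about even odds for 1.5-fold. Use one sex and age, spread each diet over several cages or house singly if approved, and record food intake and weight. Choose four weeks if the question is the final extent of browning, or about one week if you expect faster induction, since mRNA can plateau early. Severe cold may also leave little room for a boost, so consider a milder temperature if your protocol allows.

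At harvest, weigh both pads and remove the lymph nodes. Freeze and pulverize one whole pad, then split the powder for RNA and protein, because beiging is so patchy that a small piece can mislead. Use a lipid-tolerant extraction, normalize to two references such as Tbp and Rplp0, and analyze the ΔCq values. Report UCP1 protein per whole depot as well, since that better reflects thermogenic capacity. Fix the other pad and pay for only three or four randomly chosen mice per group, with several sections per slide. Freeze the interscapular brown fat too.

If the time course is essential, take the reporter line, image weekly at peak signal with shaved flanks, and keep the same terminal assays as your deciding result. That is better than splitting 24 mice across several harvests, provided the reporter leaves Ucp1 function intact and the transfer does not delay you.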